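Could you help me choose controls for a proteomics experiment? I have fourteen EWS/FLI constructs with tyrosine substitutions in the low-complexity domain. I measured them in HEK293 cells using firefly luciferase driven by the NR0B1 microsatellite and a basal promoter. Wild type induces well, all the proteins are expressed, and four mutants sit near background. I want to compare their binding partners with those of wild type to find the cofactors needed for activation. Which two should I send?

First retest all fourteen on about 1.6 kb of native NR0B1 promoter, including the repeat and transcription start site, alongside your current reporter. A mutant can look dead on the isolated repeat yet match wild type there and still activate some endogenous targets. Your comparison could then miss cofactors that it still uses. Choose two that, at comparable protein levels, resemble an EWS-domain deletion on both reporters. Nobody knows how often these reporters disagree, so confirm your choices by knockdown and rescue in Ewing sarcoma cells, measuring many targets, before sending samples.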